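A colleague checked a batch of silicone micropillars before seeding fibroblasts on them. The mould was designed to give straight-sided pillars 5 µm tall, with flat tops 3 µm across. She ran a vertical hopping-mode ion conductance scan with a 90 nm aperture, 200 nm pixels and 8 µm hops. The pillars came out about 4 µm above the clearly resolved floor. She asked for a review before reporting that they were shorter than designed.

Each height is recorded where the approaching pipette's current falls to the setpoint. Sharp features with near-vertical walls can vanish from such scans, because they barely obstruct the current and the pipette continues to the substrate. Revealing those can require a tilted approach.

These pillars, however, have flat tops 3 µm across, spanning fifteen pixels and over thirty apertures. Each top faces the pipette and stops it just as the floor does. Her vertical scan is appropriate. She should subtract the floor level from the centre of each top and report the shortfall.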